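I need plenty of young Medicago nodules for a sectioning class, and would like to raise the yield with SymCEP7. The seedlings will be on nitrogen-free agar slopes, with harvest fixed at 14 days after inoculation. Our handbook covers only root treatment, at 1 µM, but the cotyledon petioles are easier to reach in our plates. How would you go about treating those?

That convenience also changes the path to the receptor. Instructions written for an inefficient path can supply far too much by an efficient one. The handbook's figure applies where the endodermis keeps most of the peptide out, whereas petioles probably offer much freer access to the shoot receptor. Follow it and your class can expect less material than untreated plants would provide.

The reason is that SymCEP7's effect on petioles reverses with dose, by an unknown mechanism. You gain nodules at 10 pM to 10 nM, see no difference at 100 nM, and get fewer, later ones at 1 µM. Put 10 µl of 10 nM on four-day-old seedlings and replenish daily for five days, avoiding runoff. Keep some water controls. Although roots need two days' head start, petioles can be dosed as you inoculate. Do both in one sitting, since waiting a day seems to forfeit the gain.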